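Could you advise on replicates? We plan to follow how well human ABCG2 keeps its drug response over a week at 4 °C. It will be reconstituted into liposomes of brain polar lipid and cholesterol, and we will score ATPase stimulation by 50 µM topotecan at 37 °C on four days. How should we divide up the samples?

Your schedule relies on a substrate making healthy protein run faster. That expectation fails where the membrane system lets the empty transporter cycle more rapidly than the loaded one. In nanodiscs, topotecan slows ABCG2, probably by delaying closure, even though estrone-3-sulfate still stimulates. There, fresh protein could look spoiled.

Yours will be in liposomes, where basal activity is low and 50 µM topotecan stimulates, so the score is sound and ordinary replication will do. Make three independent reconstitutions and split each into four aliquots. On each day, assay one aliquot from each in triplicate, with and without drug, and plot stimulation against storage time, treating the reconstitutions as your replicates.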